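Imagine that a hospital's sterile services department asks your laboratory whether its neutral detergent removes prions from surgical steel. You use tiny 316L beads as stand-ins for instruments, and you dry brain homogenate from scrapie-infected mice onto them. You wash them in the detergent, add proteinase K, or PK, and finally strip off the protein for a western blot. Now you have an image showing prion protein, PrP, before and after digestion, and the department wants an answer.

Most of you will look for bands that have dropped by 6–8 kDa, because that is what resistant PrP does in homogenate. But you digested this protein on steel, where it can survive as weaker bands that have not moved at all. Perhaps the metal hides the cutting sites, although nobody has proved that. Insist on the drop, and you may tell the hospital that dirty steel is clean.

How, then, do you tell resistance from a failed digest? You coat a second set of beads with uninfected brain, and you dry and wash them in exactly the same way. If their PrP disappears while the infected signal stays, the enzyme worked, and merely sticking to steel does not explain survival.

So take both bead sets and both free homogenates, each with and without PK. That makes eight lanes. Try 25 µg/mL at 37°C for 30 minutes, shaking so that the beads stay suspended. Add reducing sample buffer directly, because pouring off the digest would lose released fragments. Give it 10 minutes at 95°C, and remember that it is still infectious. Load equal bead equivalents of supernatant, probe for the PrP core, and inspect everything from about 19 to 35 kDa.

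Now ask four questions. Do both bead sets show convincing signal undigested? Does PK clear the uninfected beads and uninfected homogenate? Does infected homogenate shift normally? Do infected beads keep some signal, shifted or otherwise? Four yeses mean resistance, with no particular intensity ratio required. If uninfected beads fail to clear, titrate the enzyme first.

Then compare your detergent with water and sodium hydroxide, counting unshifted survivors as contamination. Real-time quaking-induced conversion on the beads can confirm seeding activity, but showing loss of infectivity takes a bioassay. And because the evidence for this pattern covers very few conditions, let those eight lanes show you how your own system behaves.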